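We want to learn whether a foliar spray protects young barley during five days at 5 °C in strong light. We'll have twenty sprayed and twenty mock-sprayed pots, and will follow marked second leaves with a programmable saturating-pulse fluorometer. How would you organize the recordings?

Both groups will be monitored by something that acts on the function you hope to protect. A shared probe can move the baseline and distort a treatment's apparent benefit. In yeast, an actin label partly restores a mutant's shape, probably by changing actin behaviour, and may thereby hide a supplement's effect.

Your flashes might instead worsen the baseline, leaving you testing the spray against injury partly of your own making.

In cold, bright conditions, pulsing Arabidopsis more than once an hour can inhibit it substantially while adding hardly any light. The evidence is preliminary, and barley needs checking. Start at 60 minutes, with any dark relaxation near two minutes to limit further stress. Reserve pots in both groups for predawn measurements only, and measure less often if the hourly leaves have lower predawn Fv/Fm.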